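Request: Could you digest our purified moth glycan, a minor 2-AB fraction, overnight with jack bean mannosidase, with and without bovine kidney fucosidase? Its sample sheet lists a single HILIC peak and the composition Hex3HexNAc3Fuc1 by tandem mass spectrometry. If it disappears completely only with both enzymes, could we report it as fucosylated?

Reply: You would be interpreting the action of a biological preparation, whose minor ingredients can be mistaken for the main one. Lactoferrin products, for instance, differ widely against yeasts, probably because some contain potent protein fragments. Kidney fucosidase can contain a little glucosaminidase, apparently enough to expose fucose-free glycans to mannosidase overnight. Disappearance alone would therefore call for a glucosaminidase digest and a mass check.

However, a false assignment requires a glycan that lacks fucose, and your spectrum already establishes fucose independently of any enzyme. We'll run the digests as requested. Report the glycan as fucosylated, using its area in the undigested profile for abundance.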